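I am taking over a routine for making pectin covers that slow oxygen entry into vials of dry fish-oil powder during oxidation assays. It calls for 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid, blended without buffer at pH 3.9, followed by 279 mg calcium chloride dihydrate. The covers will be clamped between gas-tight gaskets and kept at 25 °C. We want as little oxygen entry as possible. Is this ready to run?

Leakage around the rim is the obvious fear, but the gas-tight gaskets take care of it.

I am less comfortable that the routine fixes the pH before the last reagent goes in and never looks again. Where bonding relies on ionized weak acids, a late addition can undo the conditions it needs. Nothing visible warns of this, since a perfectly handsome product may still form.

For these covers, the late addition is calcium chloride, which should drag the blend to around 3.5. That is pectin's pKa, so half the groups that could hold calcium would be protonated. Any resulting loss of barrier would speed oxidation in the vials, and I might judge the powder less stable than it is.

I want one change first. The same amount of calcium supplied as propionate or acetate puts the pH at 4.4–4.8 and can let less oxygen through, probably because more of the pectin can crosslink. Our salt is the dihydrate, so the conversion is 1.27 g propionate per gram, or 354 mg per batch. I will add it in 25 mL water at 75 °C, stir for half an hour, and read the pH once it cools. Other groups have had mixed success, so before starting the assays I will compare dry replicate covers from both recipes, using oxygen permeance multiplied by thickness.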